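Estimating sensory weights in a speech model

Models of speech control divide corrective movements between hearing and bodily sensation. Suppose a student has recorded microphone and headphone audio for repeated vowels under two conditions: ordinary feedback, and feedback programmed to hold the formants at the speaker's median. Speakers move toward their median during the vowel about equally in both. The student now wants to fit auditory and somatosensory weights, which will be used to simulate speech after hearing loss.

Such feedback is made by estimating formants and refiltering live speech. Both operations introduce errors, so a nominal clamp may retain around half the natural deviation. Entering zero auditory error would wrongly force all correction onto bodily sensation.

Before fitting, re-track both channels independently offline, including early in the vowel. Express formants in cents from baseline medians, and divide mean heard distance by mean produced distance to find the surviving fraction. Give the model the measured heard deviations. Their audibility is uncertain, but unless they are negligible, unchanged correction cannot establish an auditory weight of zero.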